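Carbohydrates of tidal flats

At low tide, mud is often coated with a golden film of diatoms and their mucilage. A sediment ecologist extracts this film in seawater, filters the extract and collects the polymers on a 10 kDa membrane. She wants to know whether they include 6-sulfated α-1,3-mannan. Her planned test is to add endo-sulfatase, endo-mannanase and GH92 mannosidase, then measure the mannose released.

Anion exchange should come before digestion. A membrane retains the target together with other polymers, and diatom exudate in this state can silence working enzymes, making a blank inconclusive. Elute the column in salt steps, identify mannose-rich fractions by acid hydrolysis, and desalt and digest those. Since the product is chiefly mannose-6-sulfate, follow with an exo-acting sulfatase to obtain measurable mannose. The interference is known only from limited work on cultures, so check the purified mud extract directly: added pure mannan must raise its signal as much as in buffer before "not detected" is justified.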